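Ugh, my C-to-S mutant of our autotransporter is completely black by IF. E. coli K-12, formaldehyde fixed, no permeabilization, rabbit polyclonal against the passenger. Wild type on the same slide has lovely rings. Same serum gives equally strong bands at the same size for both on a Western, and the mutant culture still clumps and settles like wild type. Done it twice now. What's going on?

My best bet is that the mutant is on the surface, but your serum no longer recognizes it there. Assuming the clumping depends on your autotransporter, the passenger is getting out and working, and the Western says its amount and size are normal. Losing a disulfide could alter the epitopes exposed on the folded protein, while the blot uses antibodies against linear ones. Even a polyclonal may depend on a few accessible epitopes on fixed cells, so one substitution can leave them completely black. How often this happens is unclear, so confirm export independently.

These are the possibilities, in the order I'd consider them:

1. The surface epitopes have changed, or have become sensitive to fixation. Stain live cells on ice and fix afterward. If rings return, keep that protocol. Also try heating fixed cells in 10 mM citrate, pH 6, at 95°C for 10 minutes to expose linear epitopes. Recovery would support masking, although heating breaches the membrane and so can't establish location.

2. The passenger is stuck inside, and something else causes the clumping. K-12 has its own phase-variable aggregation protein, Ag43. Compare settling with empty vector at matched OD, using several fresh transformants. If the control settles too, move to a flu deletion strain.

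3. The passenger gets out but comes off during washing. This mainly applies if yours is cleaved and stays attached noncovalently. Blot the washes and washed cells, and if it is being lost, fix directly in the culture.

The quickest deciding experiment is protease shaving. Treat intact, unfixed wild type and mutant with 100 µg/mL proteinase K for 30 minutes at 37°C, stop with PMSF, and blot beside untreated cells using your serum. If the passenger disappears while a protease-sensitive periplasmic control such as SurA survives, it is outside. A protected mutant band only suggests trapping if wild type is digested and the mutant becomes digestible after permeabilization, since an altered fold can resist protease.

If you still need images, tag both constructs away from the mutation, for example with triple FLAG near the passenger's C terminus. Check that expression is unchanged, then co-stain with anti-FLAG and your serum, including untagged and export-defective controls. Rings with anti-FLAG alone indicate exported protein that your serum misses.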